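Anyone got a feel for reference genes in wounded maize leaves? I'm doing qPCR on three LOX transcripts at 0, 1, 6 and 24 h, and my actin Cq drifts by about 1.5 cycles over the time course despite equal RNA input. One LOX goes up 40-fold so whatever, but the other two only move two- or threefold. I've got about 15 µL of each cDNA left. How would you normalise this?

I'd normalise to the geometric mean of two or three references validated on these samples, and drop actin. A 1.5-cycle drift is nearly threefold, enough to create or hide your smaller responses. Wounding could well be changing actin, but equal RNA input doesn't guarantee equal cDNA yield, so check that too.

Good maize candidates are MEP, LUG, UBCP, CUL and FPGS. Pick three or four with published primers, and avoid relying on GAPDH or tubulin, which can respond to stress.

To make the cDNA last:

- Dilute 10 µL to 50 µL and freeze the remainder. At 2 µL per 10 µL reaction, that covers four candidates and three LOXs in triplicate. Dilution costs about 2.3 cycles, so dilute less and run duplicates if any LOX is already near Cq 30.
- Test primers on spare maize leaf cDNA first, looking for one melt peak and 90 to 110% efficiency.
- Run all samples for a given gene on one plate, so that plate differences can't mimic a time effect.

Plot each candidate's raw Cq against time. If they stay within about half a cycle while actin moves, actin is responding. If they all drift with actin, suspect RNA quality, quantification or reverse transcription, in which case actin may have been correcting properly. Use geNorm or NormFinder to choose the best set, then calculate efficiency-corrected ratios and do the statistics on log values from your biological replicates.

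If nothing is stable, normalise to RNA input, say so, and treat the small changes as tentative. With leftover RNA, you could also remake the cDNA in one batch with an external RNA spike to check reverse transcription.

Compare against unwounded leaves harvested at the same times if you have them, or include them next time. Time of day alone can shift LOX expression twofold, which matters especially at 6 h, and no reference gene will correct for that.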